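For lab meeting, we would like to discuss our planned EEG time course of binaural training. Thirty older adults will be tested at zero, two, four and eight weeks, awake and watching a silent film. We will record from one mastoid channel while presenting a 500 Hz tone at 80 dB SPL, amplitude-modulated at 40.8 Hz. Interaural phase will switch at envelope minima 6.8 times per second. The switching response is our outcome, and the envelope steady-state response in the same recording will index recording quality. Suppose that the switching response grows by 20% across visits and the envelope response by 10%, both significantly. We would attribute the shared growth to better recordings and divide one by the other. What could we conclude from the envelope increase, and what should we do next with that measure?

Dividing assumes that the envelope response reflects recording quality and is independent of the switching response, so that assumption needs examining first.

Better electrode contact mainly lowers noise rather than enlarging a signal, although placement can change amplitude. Alertness affects responses near 40 Hz, but the film and constant procedure make a steady trend less likely. Training might also strengthen envelope coding itself.

The stimulus raises a more direct problem: 6 × 6.8 = 40.8 Hz, so your quality index sits exactly on the sixth harmonic of the switching rate. A response repeating at each switch need not be sinusoidal and can contribute energy there. Switching at envelope minima suppresses acoustic transients, but does not remove neural harmonics. Each switch may also briefly disturb the ongoing envelope response. Longer recordings cannot separate identical frequencies, and one channel offers no spatial separation.

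Could the harmonic be too small to matter? Possibly, and peaks at the neighboring harmonics, 5 × 6.8 = 34 Hz and 7 × 6.8 = 47.6 Hz, would be a warning. Their absence would not settle it, however, because the auditory system responds especially well near 40 Hz. Depending on phase, the contribution could add or subtract.

You could therefore conclude only that activity at 40.8 Hz increased. Binaural learning alone might produce both increases, in which case dividing would remove part of your real effect.

I would drop the ratio and add interleaved blocks without phase switches at every visit, otherwise identical and covering both phase configurations. Measure the envelope response there as a separate outcome, and report the switching response undivided, with noise in nearby nonharmonic bins indexing quality. Growth confined to switching blocks would implicate switch-related activity, whereas growth in both would leave recording gain, alertness or envelope plasticity open. I am certain of the frequency overlap and expect some contamination, but cannot say whether it explains the whole 10%.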